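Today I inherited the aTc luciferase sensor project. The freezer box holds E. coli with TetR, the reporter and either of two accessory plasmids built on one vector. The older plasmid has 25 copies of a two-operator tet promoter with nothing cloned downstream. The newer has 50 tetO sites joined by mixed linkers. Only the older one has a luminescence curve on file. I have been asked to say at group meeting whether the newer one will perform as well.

Fifty operators each makes them look interchangeable, and I could even imagine TetR preferring a complete promoter. But the expected ranking runs the other way: spaced operators without promoters are the better TetR sink. I will predict a brighter baseline, smaller fold induction and switching at lower aTc.

Having nothing downstream does not stop those old promoters from initiating. Perhaps that hampers TetR, or perhaps spacing matters. The cause is unsettled, so I cannot calculate the shift.

I need a plate with both strains and the empty vector, with zero-aTc wells and dilutions reaching well below the old series. I will fit light output against dose I as αk + kIⁿ/(Kⁿ + Iⁿ), where k is amplitude and n is steepness. Then I will compare leak αk, midpoint K and fold induction (1 + α)/α, omitting K if a curve barely rises.

If the group wants the old behavior, I should cut sites. I will try 10, 20 and 30 bare operators, keep the shortest adequate array, and check its single-cell spread and its length after passaging.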